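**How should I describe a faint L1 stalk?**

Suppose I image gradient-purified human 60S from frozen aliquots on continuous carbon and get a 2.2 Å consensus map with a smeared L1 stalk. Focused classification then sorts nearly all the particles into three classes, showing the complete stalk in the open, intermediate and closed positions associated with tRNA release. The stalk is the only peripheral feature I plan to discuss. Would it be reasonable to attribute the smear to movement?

Yes, that is the right reading.

The time to hesitate is when faint density is all you have. Human 60S stored frozen and prepared with little sucrose can aggregate and lose peripheral rRNA order while the core still refines to about 2 Å. A smear alone can't separate that kind of damage from motion.

Your classes would settle it. They contain the complete stalk, in distinct positions with a known functional meaning, and they account for nearly all the particles. The stalk is therefore intact, and it looks weak in the consensus because aligning on the core averages those positions together. You would have no reason to remake the sample or change your buffers for this claim.

Refine the three classes separately, superimpose them on the subunit body and display them with comparable filtering and contour levels. Give the particle count and local stalk resolution for each, since the global figure mostly describes the core. Then go ahead and report the L1 stalk as mobile, with the class maps as your evidence.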